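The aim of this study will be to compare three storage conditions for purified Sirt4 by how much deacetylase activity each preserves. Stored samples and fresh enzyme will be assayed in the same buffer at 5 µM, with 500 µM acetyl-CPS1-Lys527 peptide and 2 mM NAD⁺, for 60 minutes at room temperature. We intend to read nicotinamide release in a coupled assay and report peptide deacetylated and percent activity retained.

**Choice of readout**

Nicotinamide release exceeds deacylation measured by mass spectrometry, by a factor of two to three, when Sirt4 acts on the hydroxymethylglutaryl form of this peptide. Work on that substrate requires direct product measurement. Every reaction here uses the acetyl form, for which the two measurements agree. We will therefore count one deacetylated peptide for each blank-corrected nicotinamide.

**Calculations**

1. Convert the signals to concentrations using a nicotinamide standard curve.
2. For each enzyme sample, subtract a matching no-peptide blank to remove background NAD⁺ breakdown.
3. Record the difference as micromolar peptide deacetylated in 60 minutes.
4. Calculate activity retained = 100 × product from stored enzyme / product from fresh enzyme.
5. Summarize each storage condition by the mean and spread of independently stored aliquots.

**Reporting**

The coupled assay is sufficient for this comparison, and its values need no conversion factor. We will report them as deacetylation and adopt the storage condition that preserves the most activity.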